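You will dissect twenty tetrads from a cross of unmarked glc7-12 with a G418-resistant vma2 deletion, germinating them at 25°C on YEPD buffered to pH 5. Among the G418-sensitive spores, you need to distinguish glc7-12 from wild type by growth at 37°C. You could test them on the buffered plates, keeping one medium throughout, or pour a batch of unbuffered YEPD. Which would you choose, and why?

Model answer: Both methods treat failure to grow as the sign of an allele. Such a sign is reliable only in conditions where the defect is expressed, and a medium adopted to help one genotype may also alter the behaviour of another. If it relieves the defect, carriers pass as normal.

In this cross, the buffer is there for the vma2 spores, yet the first method would use it to classify their glc7-12 siblings. Those would grow and could be recorded as wild type. The single mutant would seem scarce or missing, and some supposed wild-type controls would carry the mutation.

This is because pH 5 YEPD suppresses the temperature sensitivity of glc7-12, and also that of rsp5-1. The effect is unexplained, and couldn't be deduced from either gene's function. On that medium, very poor growth at 37°C is instead seen in the doubles with a vma deletion.

I would choose unbuffered YEPD. I would spot the G418-sensitive spores at 25°C and 37°C, with the glc7-12 parent and a known wild type on every plate, and assign glc7-12 to those growing only at 25°C. I would save the buffered plates for comparing all four genotypes side by side.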